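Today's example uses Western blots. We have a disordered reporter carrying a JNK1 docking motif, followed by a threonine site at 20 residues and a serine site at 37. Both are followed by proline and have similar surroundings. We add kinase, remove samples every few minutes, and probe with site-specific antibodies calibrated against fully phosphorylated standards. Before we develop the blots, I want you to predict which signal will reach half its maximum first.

Most people pick the nearer site, reasoning that tethering concentrates it, but distance barely matters for JNK1 from about 13 to 43 residues downstream. Predict in this order instead. First check orientation, because upstream sites are strongly suppressed. Next compare flanks, which can outweigh the acceptor. With similar flanks, choose serine over threonine. Here, that favours the farther site. To reverse the order, exchange the acceptors. Results vary between laboratories and this may not hold everywhere, so make that exchange, recalibrate your detection, and check which site leads.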